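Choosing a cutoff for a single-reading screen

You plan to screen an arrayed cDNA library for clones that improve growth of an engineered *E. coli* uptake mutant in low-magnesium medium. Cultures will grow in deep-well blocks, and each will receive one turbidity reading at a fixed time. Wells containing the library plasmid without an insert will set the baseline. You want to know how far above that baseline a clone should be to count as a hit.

**Risk.** No cutoff is meaningful until the baseline is validated. In the ϕ80-carrying mutant GR536, empty pBAD30 promotes early lysis that unrelated inserts can reduce, giving false rescue in iron-restricted medium at 37 °C. Your system may differ, but a similar effect would make irrelevant clones score, and a single reading would hide the cause.

**Check.** Before screening, grow the host alone, with empty plasmid and with an unrelated insert. Use low and sufficient magnesium, with no antibiotic. Take OD600 readings around every six minutes and search linear plots for plateaus or falls below about 0.25. If the three agree, the empty plasmid can stay.

**Repair.** When the empty-plasmid culture falters more than the others, take these steps.

1. Reset the baseline with an unrelated-insert or cloning-site-deleted plasmid. This matters most, because every hit is judged against it. Inspect its curve too, as lysis may not vanish.

2. Spin down samples collected near the fall, dilute the supernatants in tenfold steps and spot them onto sensitive cells in soft agar. Multiply the plaque count by the fold dilution and divide by the millilitres spotted to obtain PFU/mL. A large excess over the host alone indicates likely prophage induction. A blank lawn suggests another kind of toxicity or a phage that this indicator misses. Plate for viable counts too, because high titres can coexist with near-normal growth.

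3. If your host has FRT-flanked resistance cassettes, consider excising them with FLP. In GR536 this greatly lessens lysis while leaving the prophage in place, but verify the benefit in your strain before depending on it.

**Scoring.** Put plasmid-free and unrelated-insert wells in every block. Retest promising clones at both magnesium levels, ideally beside inactive versions. Advance to uptake assays only those whose lead over these controls is specific to low magnesium.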